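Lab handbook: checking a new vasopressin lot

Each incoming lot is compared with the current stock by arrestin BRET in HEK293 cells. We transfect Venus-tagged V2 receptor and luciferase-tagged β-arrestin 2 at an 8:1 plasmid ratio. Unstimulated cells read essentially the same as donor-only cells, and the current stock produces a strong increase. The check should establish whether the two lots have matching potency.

1. Look at the resting ratio. Surplus receptor that is constitutively active can capture arrestin early and mask stimulation, in which case receptor DNA must be titrated down. Our resting cells match the donor-only control, so that cause is absent.
2. Keep the 8:1 transfection, because plentiful acceptor supports a strong signal.
3. Run dilution series of both lots on one plate, so that they share the same expression level.
4. Divide acceptor by donor emission, subtract vehicle and compare fitted EC50 values, since a shift indicates different potency.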